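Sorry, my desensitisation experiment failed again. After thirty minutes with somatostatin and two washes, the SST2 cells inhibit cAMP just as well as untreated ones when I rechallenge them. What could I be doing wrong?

The likeliest problem is that your rechallenge dose hides the desensitisation. SST2 cells often have enough spare receptors to inhibit cAMP fully even after losing many of them. Rechallenge with a full somatostatin curve, roughly 1 pM to 1 µM, and look for a rightward shift, since the maximum may not change.

The next suspect is carryover, because two washes can leave enough peptide to keep inhibiting cyclase. Include pretreated, washed wells given forskolin without fresh somatostatin. If their cAMP is low and an SST2 antagonist restores it, use four quick washes with buffer containing 0.1% BSA. Pretreatment can also raise the forskolin response, so normalise each group to its own forskolin control and check the raw values.

The receptors may also be recovering while you wash and assay. Rechallenge within five minutes and keep stimulation to about ten. Check that pretreatment is strong enough too, typically 100 nM to 1 µM at 37 °C from a fresh aliquot.

You can test all of this on one plate, with vehicle-treated cells washed identically. If the curves still overlap, check receptor internalisation or Ser341/343 phosphorylation. A positive result means the receptor is being regulated and your cAMP assay is masking it, so move to a lower-expressing clone. You may well be doing nothing wrong at the bench.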